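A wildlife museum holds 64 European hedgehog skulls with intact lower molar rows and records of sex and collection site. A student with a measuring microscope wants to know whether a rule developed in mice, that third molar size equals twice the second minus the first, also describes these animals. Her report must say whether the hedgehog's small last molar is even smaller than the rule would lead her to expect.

**1. What should she measure, and why would one size variable be insufficient?**

She needs both crown length and crown area, because they can give opposite answers. For example, a relatively wide second molar raises the expected area of the third without altering its expected length. Neither variable is established as the better test of this rule, the inhibitory cascade.

She should record each molar's greatest mesiodistal length and buccolingual width several times and use their product as area. Irregular crowns merit outline areas too, though these are not known to remove disagreement and do not replace length.

**2. Which calculations should she run?**

She first compares sexes and sites. Provided third molars are consistently present, a ratio's coefficient of variation exceeding roughly 15% warns of mixing. She then does everything below twice on the same skulls, by length and by area.

- She finds each hedgehog's D = (M3 − 2M2 + M1)/M1 and a 95% bootstrap interval for the mean.
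- She checks a reduced major axis regression of M3/M1 on M2/M1 for slope 2 and intercept −1.
- Allowing for measurement error, she tests whether Var(M3) = 4Var(M2) + Var(M1) − 4Cov(M1,M2), Cov(M1,M3) = 2Cov(M1,M2) − Var(M1), and Cov(M2,M3) = 2Var(M2) − Cov(M1,M2).

The last step asks whether individuals actually vary along the predicted line. Her sample meets its minimum of 40–50 complete rows. Rows assembled from isolated teeth would distort the variances.

**3. When may she write that the tooth is smaller than expected?**

She may say so without qualification only when both intervals for D are entirely negative. If their signs conflict, or either includes zero, she reports length and area individually and looks at width ratios for shape changes before discussing development. Evidence for reversal is limited to one rodent species, so only her own comparison will show whether it occurs here.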